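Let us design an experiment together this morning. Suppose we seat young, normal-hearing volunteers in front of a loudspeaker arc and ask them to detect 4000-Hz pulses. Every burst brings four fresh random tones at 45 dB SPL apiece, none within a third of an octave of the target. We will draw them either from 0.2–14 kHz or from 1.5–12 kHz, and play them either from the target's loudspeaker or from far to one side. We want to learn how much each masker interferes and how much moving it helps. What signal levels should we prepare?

Your first instinct will be to calculate density. Leave out the protected band, and the widths are about 5.5 and 2.3 octaves. Ten times the base-ten logarithm of their ratio is roughly 4 dB. But that step assumes masking follows average energy density, and the forecast falls far short. Expect thresholds about 20 dB higher with the narrower pool, perhaps more when everything comes from one place. Prepare for only 4, and your staircase may open with an inaudible target.

Why so much? The cause is unknown. People may stop hearing the target as a separate sound, or tones landing more often beside the protected band may mask disproportionately. Nor is the figure a pure effect of range, because listeners, practice and density could contribute.

So we begin with a few volunteers and a single loudspeaker, interleaving quiet, wide, narrow, and wide with enough extra tones to match the narrow density. We take account of the higher total level that those extra tones bring. Only if the gap disappears without matching do we give up our allowance. If matching is what removes it, we control the tones near the target.

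Next we find a starting level. We put four tones, with unchanged level and timing, within a third of an octave of the target. That threshold approximates the narrow, co-located one, and we start above it.

Then everyone hears both ranges, interleaved, and we refer their thresholds to their own threshold in quiet. Within each range, co-located minus separated gives the release. At 4000 Hz, expect little average release with the narrow masker, even though it masks strongly. Before interpreting any small release, look at whether that individual had any masking left to lose.

Our design, then, has two co-located baselines and room for a rise of 20 dB or more.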